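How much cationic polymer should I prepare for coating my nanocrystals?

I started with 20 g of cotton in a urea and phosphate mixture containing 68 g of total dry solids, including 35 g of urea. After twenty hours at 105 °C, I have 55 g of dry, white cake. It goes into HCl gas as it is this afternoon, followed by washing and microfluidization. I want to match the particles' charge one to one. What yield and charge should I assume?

A fully cured cake weighs roughly its starting dry solids minus its urea, so yours should end up a little above 33 g. At 55 g, it still holds around 20 g of urea and related residues. In that state, expect HCl gas to blacken it at once, even at room temperature. Rinsing will not undo this, and the usual yield and charge estimates would no longer apply.

Keep it at 105 °C with ventilation and log the weight until the decline has all but ended, typically after two to three days altogether. Ignore the whiteness. Grind it, let it pick up around 6% moisture, and test a little in the gas, since the safe residue level is unknown. Extend the cure if the sample goes black.

With that done, budget provisionally for about 70% yield and 1.9 mmol of charge per gram. That means 14 g of particles and roughly 27 mmol of cationic groups. Before dosing, titrate your product, cross-check by phosphorus analysis, and remember that phosphate charge depends on pH.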